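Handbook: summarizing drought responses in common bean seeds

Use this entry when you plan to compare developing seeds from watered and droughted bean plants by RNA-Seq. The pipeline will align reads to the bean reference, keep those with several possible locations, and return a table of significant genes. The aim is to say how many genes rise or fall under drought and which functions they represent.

1. Search the significant models against nuclear and organellar rRNA sequences, and examine weak matches. In immature soybean cotyledons aligned to Wm82.a2 with multimapping, ribosomal DNA annotated as genes gets through the usual filters and can reach a quarter to a third of the hits in one direction. This is not established for bean, but the search costs little.

2. Classify ribosomal protein genes separately. They encode real messages and need not follow rRNA.

3. If no model matches rRNA, summarize the table as usual and stop here, since there is nothing to set aside.

4. Otherwise, compute rRNA-matching reads divided by total reads per library, counting each read once, and plot by treatment and extraction batch. Batch differences within a treatment point to handling. A treatment difference needs fresh, side-by-side extractions, assayed without poly(A) selection or rRNA depletion, before you attribute it to drought or to artifact.

5. Give the rising and falling totals with and without the matching models, so that readers can see their contribution. Base the functional percentages on the totals without them.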